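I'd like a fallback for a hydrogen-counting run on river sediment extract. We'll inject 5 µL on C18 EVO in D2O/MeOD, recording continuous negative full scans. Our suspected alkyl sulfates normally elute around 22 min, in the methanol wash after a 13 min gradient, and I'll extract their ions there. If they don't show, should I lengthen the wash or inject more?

Both options assume that a peak eluting at constant composition can only be on time or late after a solvent swap. Such peaks can move far more than gradient peaks, probably because gradients hide solvent differences. The mechanism is unsettled, and arguments from pKa can point the wrong way. Your sulfates may well be gone by 22 min, so either fallback would waste solvent.

In D2O/MeOD, surfactants with a polar head and long greasy tail can jump forward from the hold by as much as 10 min, sharpening near the gradient's end. Reopen the file you will already have, and extract from 11 min to beyond 22 min, starting with 13–16 min. A simple alkyl sulfate anion keeps its usual mass. Check that homologues move together, then use that whole interval for confirming MS/MS.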